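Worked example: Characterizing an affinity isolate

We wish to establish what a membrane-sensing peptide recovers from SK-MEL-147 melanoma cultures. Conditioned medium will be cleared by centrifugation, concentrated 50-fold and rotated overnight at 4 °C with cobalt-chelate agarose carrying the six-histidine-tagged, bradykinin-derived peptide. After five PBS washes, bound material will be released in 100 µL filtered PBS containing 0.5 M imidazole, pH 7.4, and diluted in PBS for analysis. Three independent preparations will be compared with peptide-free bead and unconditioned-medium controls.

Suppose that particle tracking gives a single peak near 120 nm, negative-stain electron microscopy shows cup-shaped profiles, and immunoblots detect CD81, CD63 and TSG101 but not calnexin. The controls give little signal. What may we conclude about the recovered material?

The eluent stands out, because 0.5 M imidazole makes PBS roughly three times as concentrated osmotically. Could this, or binding to the peptide, have distorted the vesicles? At pH 7.4 most imidazole is uncharged and crosses membranes readily, which limits the osmotic stress, and the sample is diluted before analysis. Substantial aggregation would give larger peaks or a long tail, while extensive rupture would leave fragments in the micrographs. A single 120 nm peak and whole profiles argue against either. The cup shape is simply the usual collapse of vesicles during staining and drying.

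CD81 and CD63 supply membrane markers, TSG101 supplies an internal marker, and the absence of calnexin argues against appreciable endoplasmic reticulum contamination. The controls show that recovery depends on the peptide and that the material comes from the cells.

We may conclude that the peptide recovers small extracellular vesicles of typical size, morphology and marker composition from SK-MEL-147 conditioned medium.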